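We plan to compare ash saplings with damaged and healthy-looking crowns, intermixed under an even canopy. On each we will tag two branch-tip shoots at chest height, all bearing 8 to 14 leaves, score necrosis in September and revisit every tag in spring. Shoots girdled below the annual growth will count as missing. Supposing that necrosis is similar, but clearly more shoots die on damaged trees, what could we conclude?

Unequal exposure to spores is the obvious concern, but the two groups grow intermixed under the same cover.

A subtler question is whether sick and healthy subjects offer different parts for measurement, since a contrast between parts can pass for one between subjects. On badly damaged ash, the handiest shoots are often collar sprouts with more than 20 leaves. These can show much less necrosis and mortality than ordinary shoots, making the worst trees look healthy unless they are treated separately.

That distortion requires such shoots to be in the sample. Here every tag is on a branch tip with at most 14 leaves, so both groups supply the same class.

Fit the usual binomial models, allowing for shoots sharing a tree, and read the result as it stands: ordinary shoots on damaged saplings are more likely to die, despite similar leaf necrosis.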